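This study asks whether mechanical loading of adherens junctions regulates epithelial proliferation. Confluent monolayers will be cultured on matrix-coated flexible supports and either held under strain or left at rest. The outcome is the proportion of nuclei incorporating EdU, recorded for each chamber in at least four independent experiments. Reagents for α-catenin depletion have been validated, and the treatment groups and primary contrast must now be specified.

Strain can activate growth-promoting focal adhesion kinase (FAK) despite scant focal adhesions, obscuring junctional inhibition. Alongside vehicle pairs, we will therefore compare strained and resting cultures with FAK inhibited from two hours before loading through labeling. Control and α-catenin knockdowns will both receive that same inhibition.

We will compare log(strained EdU fraction / resting fraction) between groups. Suppression that emerges with inhibitor and vanishes with α-catenin depletion will support masking. Since published findings conflict, the operator must verify that strain increases FAK phosphorylation in these cells and that treatment prevents it.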